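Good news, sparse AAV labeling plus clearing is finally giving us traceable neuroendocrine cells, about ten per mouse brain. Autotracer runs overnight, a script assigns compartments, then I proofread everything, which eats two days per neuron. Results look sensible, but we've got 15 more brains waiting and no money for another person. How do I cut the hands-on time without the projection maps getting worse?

Your best saving is probably to proofread selectively, according to how much an error would change the map. A wrong connection on the main axon can invent a whole projection, whereas a missed terminal twig barely matters. First compare the raw and corrected versions of five to ten finished neurons to see which edits changed target regions or length per region.

Have your script flag those situations, typically close crossings, sharp reversals, jumps in brightness, long bridged gaps and abrupt endings of bright axons. Rank suspect connections by downstream length and review them as a queue of small image volumes. Always check the soma, every axon origin, main trunks and branches entering each target. Check major endings too, because a missed continuation has no downstream length to rank. Label lost at a myelinated tract may reappear farther along.

I'd also move compartment assignment after the connectivity corrections. Mark each axon origin by hand and let its descendants inherit the label. Neuroendocrine axons often arise from dendrites, and both can be beaded, so rules based on shape may be creating work for you.

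Make sure the script allows more than one axon. Rat vasopressin magnocellular neurons can send several axon-like processes from the soma and proximal dendrites, and calling the extras dendrites drops their targets from a map that still looks sensible. This may not hold in your mouse cells, so check the finished neurons for "dendrites" that run far at constant caliber or branch extensively into thin beaded strings. Keep independent axon-like processes, collaterals and ambiguous beaded twigs separate.

Validate the shortcut on finished neurons that you didn't use to build the rules, starting from their raw traces. Set tolerances beforehand, for example no gained or lost targets and major regional lengths within about 10%, or within your own repeat variability. Then fully proofread a random neuron per brain to catch drift. If errors prove too widespread for triage, tune or retrain the tracer on your corrected cells, and fix stitching if breaks cluster at tile seams.

Your backlog is about 300 working days, so reaching half a day per neuron would save 225. Spend ten minutes grading each cell before committing, and record exclusions, since choosing only easy cells favors simple arbors. If the maps are all you need, skim each supposed dendrite to its ends to confirm its identity, and leave detailed dendrite editing for later.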